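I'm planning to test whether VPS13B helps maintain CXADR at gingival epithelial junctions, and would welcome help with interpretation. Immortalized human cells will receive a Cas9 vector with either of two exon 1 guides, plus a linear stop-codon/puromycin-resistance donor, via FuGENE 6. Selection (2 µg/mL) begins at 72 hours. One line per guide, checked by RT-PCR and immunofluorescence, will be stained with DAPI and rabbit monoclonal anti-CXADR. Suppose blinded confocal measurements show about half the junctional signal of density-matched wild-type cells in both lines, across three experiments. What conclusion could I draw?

We have two edited lines with the same phenotype, so let's ask what they could share besides losing VPS13B.

Cas9 might cut elsewhere, or the donor might integrate at an unintended site. With one guide, that would be a reasonable alternative. With two distinct guides, we would need separate accidents that both lower junctional CXADR by about half. Different spacers have largely different off-target sites, so this is much less likely than an effect of their shared target.

Both lines also went through selection and expansion, which the wild type did not. Could we simply have picked lines with low CXADR? Lines do vary, and repeating the staining doesn't create new ones. Still, we would need two independent, similarly large shifts in the same direction, and puromycin has no obvious reason to favour them. Density, a major influence on junction maturity, is already matched. Restoring VPS13B would close this remaining gap, but it is not the leading explanation.

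We can reasonably conclude that VPS13B helps maintain normal junctional CXADR in these cultured gingival cells, with its loss roughly halving the signal. The staining doesn't yet tell us whether that happens through trafficking, total protein abundance or a broader change in junctions. Measuring total and surface CXADR alongside another junctional marker would address that next question.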